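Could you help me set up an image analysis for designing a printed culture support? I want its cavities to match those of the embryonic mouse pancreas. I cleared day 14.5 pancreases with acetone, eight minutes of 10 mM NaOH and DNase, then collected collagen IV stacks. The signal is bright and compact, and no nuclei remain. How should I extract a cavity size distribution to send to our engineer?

Measuring these stacks would probably give your engineer undersized cavities, because embryonic matrix collapses when its cells are removed, however bright the staining.

Remake the scaffolds, crosslinking while cells still hold the shape. Before acetone, agitate fresh, intact pancreases for five minutes at room temperature in freshly dissolved 5 mM EDC carbodiimide in 0.1 M MES, pH 4.7. Rinse and clear as before. Confirm cell removal and continuous collagen IV, then segment the enclosed spaces. Preservation has only been judged qualitatively, so check your dimensions against native tissue before printing.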